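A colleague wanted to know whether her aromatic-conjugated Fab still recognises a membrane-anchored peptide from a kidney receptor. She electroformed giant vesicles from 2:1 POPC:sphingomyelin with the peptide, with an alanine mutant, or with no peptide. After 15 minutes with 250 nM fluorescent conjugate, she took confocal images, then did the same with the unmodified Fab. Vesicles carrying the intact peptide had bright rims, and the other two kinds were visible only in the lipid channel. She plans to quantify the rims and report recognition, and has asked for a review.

The fluorescence at a vesicle's rim counts protein bound to lipid together with protein bound to epitope. The lipid share can be large when a protein carries aromatic groups and the bare membrane is rich in cholesterol or phosphatidylethanolamine, whose small headgroups probably expose hydrophobic sites. Peptide-free vesicles then light up even though antigen-negative cells do not. The remedy in that case is to titrate in DSPE-PEG2000, usually to about 3 mol%, as a substitute for the cell's carbohydrate coat.

Her membranes are 2:1 POPC:sphingomyelin. They contain neither of the troublesome lipids, and sphingomyelin reduces sticking. Her peptide-free vesicles are also dark at the working concentration. A coat would have nothing to correct, so she should proceed with the images she has.

1. Select at least 20 vesicles per condition in the lipid channel, so that Fab brightness does not influence the choice.
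2. Confirm that acquisition settings match across conditions and that the rims are not saturated.
3. Measure the Fab intensity around each vesicle's equator and divide it by the nearby background intensity. A ratio of 1 means no detectable binding.
4. Plot the ratios for both proteins on all three kinds of vesicle, showing the spread as well as the average.
5. Report recognition if the numbers bear out the images, with the intact peptide clearly above 1 and both controls close to it.
6. Before extending the claim to cell surfaces, stain cells with and without the receptor.

The report should state the lipid composition and Fab concentration, and should not present rim brightness as an affinity on cells. If she later adds cholesterol or changes the aromatic group, she will need to look at peptide-free vesicles again. For the present question, her preparation and her reading of it are sound.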